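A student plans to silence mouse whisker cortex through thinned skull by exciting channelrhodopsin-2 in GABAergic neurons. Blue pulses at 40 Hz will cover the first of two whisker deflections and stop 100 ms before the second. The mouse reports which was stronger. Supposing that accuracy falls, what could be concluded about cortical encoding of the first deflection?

Model answer: The inference relies on a short gap to clear one manipulation before the next event. A gap that looks generous beside molecular decay times can be too short for a whole circuit, in which case both events are affected.

Here the mouse might fail because it senses the second deflection poorly, and the loss would be wrongly assigned to the first. We could conclude only that inhibition starting at the first deflection impairs the task.

When ChrimsonR drives GABAergic neurons in motor cortex, fast trains can leave unexplained, prolonged suppression, and 10 Hz (2 ms, 2 mW) can suffice. The superior colliculus needs about 20 Hz. Neither the problem nor these values need transfer to another opsin lit through bone, so the student should check. Record in awake mice at 5, 10, 20 and 40 Hz, and choose the lowest rate that silences almost fully. Firing should be back at baseline before the second deflection.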